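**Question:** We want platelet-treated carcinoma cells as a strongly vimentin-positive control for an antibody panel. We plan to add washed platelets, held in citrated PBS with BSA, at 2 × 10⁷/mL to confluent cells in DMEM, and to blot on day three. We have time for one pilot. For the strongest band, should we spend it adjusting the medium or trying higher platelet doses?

**Best answer:** Look at the transfer. You store something easily triggered in a liquid that keeps it quiet, then drop it into one designed for different cells. Anything handled that way may fire before reaching its target, and adding more just sends more through the same conditions.

Your platelets leave citrate for about 1.8 mM calcium, which probably lets them activate before they touch the monolayer. You could get a faint band and discard a useful control line.

So adjust the medium first, because its calcium can blunt platelet-induced vimentin expression. Immediately before the platelets, add EGTA at 0, 1, 1.5, 2, 2.5 or 3.5 mM. Roughly matching the calcium, at 2 mM, can strengthen induction, but going above 3 mM can nearly abolish it. That window rests on a single line, so find your own. Run each dose with buffer, platelets or 20 ng/mL TGF-β, add two volumes of fresh medium at 24 hours, and blot on day three. Keep the dose giving the strongest platelet-induced band without changing baseline, the TGF-β response or attachment.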